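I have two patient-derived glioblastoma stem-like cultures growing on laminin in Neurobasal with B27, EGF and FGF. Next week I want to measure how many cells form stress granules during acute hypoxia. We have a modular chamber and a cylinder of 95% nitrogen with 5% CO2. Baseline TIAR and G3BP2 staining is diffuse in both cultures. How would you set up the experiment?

The most important step is changing the medium. Neurobasal carries roughly 0.23 mM sodium pyruvate, which can prevent hypoxic granules, so gassing your cultures as they are could make responsive cells look negative.

An hour beforehand, rinse and replace it with serum-free, high-glucose DMEM containing glutamine but no pyruvate. Keep some wells in growth medium, and give others the new DMEM plus 1 mM pyruvate. Evidence across lines is thin, and this add-back distinguishes pyruvate's effect from the loss of B27 and growth factors. Match every group with normoxic wells.

Draw off half the medium, flush for ten minutes to get under 1% oxygen, and expose for one hour in total. That can be enough for most cells to respond. Fix the moment you open the chamber, as granules fade within 15–30 minutes.

Score double-positive cytoplasmic foci in triplicate, sampling about ten fields and at least 100 cells per condition. Report the percentage of cells with granules and the number per positive cell.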